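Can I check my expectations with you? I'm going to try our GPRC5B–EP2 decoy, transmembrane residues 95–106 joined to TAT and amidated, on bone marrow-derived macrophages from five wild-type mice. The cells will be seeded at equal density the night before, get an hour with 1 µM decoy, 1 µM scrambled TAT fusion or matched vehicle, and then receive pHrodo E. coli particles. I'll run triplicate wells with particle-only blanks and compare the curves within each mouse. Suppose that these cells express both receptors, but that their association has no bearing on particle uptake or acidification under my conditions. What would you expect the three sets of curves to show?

If the receptor association has no bearing on uptake or acidification, disrupting it should do nothing, so any separation between your curves would have to come from another action of the peptide.

The misleading outcome would be a decoy curve that moves while scrambled peptide and vehicle agree. That could happen if the ordered hydrophobic sequence disturbed membranes or bound another protein in a way the scramble doesn't, and your controls would make it look specific. However, it would have to alter bulk phagocytosis appreciably after just an hour at 1 µM. Membrane damage from TAT fusions is generally more of a concern at several to tens of micromolar, and nothing you describe points to a potent second target. I consider it possible but unlikely.

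Cationic TAT could also coat the negatively charged E. coli particles and change their attachment, which particle-only blanks wouldn't reveal. Your scramble carries the same charge and composition, though, so both peptide curves should move together. At this concentration I would expect any such shift to be small, especially with serum present or after a wash.

I would expect three essentially overlapping curves within each mouse, starting near the blank, rising over tens of minutes as particles enter acidic phagosomes, and then gradually flattening. Lag, slope, final signal and area should be similar, with differences between mice probably exceeding those between treatments. That would be the correct negative result under your assumption, although the curves alone wouldn't show whether the decoy had disrupted the association.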